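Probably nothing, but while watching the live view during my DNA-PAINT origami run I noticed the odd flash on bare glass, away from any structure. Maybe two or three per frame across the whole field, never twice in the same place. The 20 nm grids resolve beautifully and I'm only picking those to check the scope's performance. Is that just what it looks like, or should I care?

That's just what DNA-PAINT looks like, and you can carry on. Imager strands occasionally stick to the surface for a moment, even on well-passivated glass, and the odd fluorescent impurity does the same. Two or three flashes per frame across a whole field is a low background.

The fact that they never recur in the same place is reassuring. A docking site is visited repeatedly and builds up a tight cluster of localisations, whereas these events leave isolated specks. Very few will land inside your picks, so they won't meaningfully affect your measurements. Cleanly resolved 20 nm grids already tell you that the sample and the scope are working well, and I wouldn't change the buffer, imager concentration or passivation.

Since this is a performance check, the useful things to record are the NeNA precision, photons per localisation, background and drift trace, along with the laser power, exposure and imager concentration. Comparing grids from the centre and the edges of the field will also show up uneven illumination or focus. Those numbers give you a baseline for the next time something seems off.

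I'd only revisit the flashes if a future run had enough of them to overlap with real binding events or make picking difficult. In that case, a fresh chamber with fresh BSA-biotin and about 0.05% Tween 20 in the buffer is the usual fix.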